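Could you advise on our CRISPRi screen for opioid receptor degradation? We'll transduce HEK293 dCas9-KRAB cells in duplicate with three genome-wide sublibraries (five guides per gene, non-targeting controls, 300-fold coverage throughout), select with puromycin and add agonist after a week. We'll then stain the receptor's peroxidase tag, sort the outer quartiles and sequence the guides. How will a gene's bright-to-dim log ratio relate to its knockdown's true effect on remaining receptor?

A knockdown that preserves receptor shifts its cells toward the bright quartile, and one that increases loss shifts them toward the dim quartile. Larger shifts produce greater imbalance between the bins.

Guide dropout could obscure this if the population passed through a severe bottleneck, but maintaining 300-fold coverage makes that unlikely. Even sorting just 300 cells per guide puts about 75 in each bin, giving counting noise of roughly 0.25 log2 units. Five guides and two replicates reduce that considerably at the gene level. Guides against essential genes may thin out, but their depletion affects both bins and mainly costs precision.

The gene's log ratio should therefore track the true effect in both direction and approximate rank. Centred on the non-targeting controls, it will be positive when knockdown leaves more receptor, negative when it leaves less, and near zero when nothing changes. The relationship should be roughly linear for modest effects and level off as one bin empties, so read it as a relative effect score, not a literal fold change in receptor.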